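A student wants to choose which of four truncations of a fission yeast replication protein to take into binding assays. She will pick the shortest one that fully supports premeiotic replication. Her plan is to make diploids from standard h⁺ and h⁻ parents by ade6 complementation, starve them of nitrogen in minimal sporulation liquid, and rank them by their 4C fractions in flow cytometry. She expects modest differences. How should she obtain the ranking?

Question 1. Why might her plan select the wrong truncation?

Even wild-type diploids made this way can include cells that fail to express both mating types, cells that mate, and cells that respond asynchronously. Selection at ade6 does not enforce mat1 heterozygosity, and mat1 instability is the likely source of the first two groups. A histogram cannot distinguish blocked cells from those that never entered meiosis, or replicated cells from fused pairs. Differences between cultures might therefore be credited to the protein, although how often this changes a conclusion is not established.

Question 2. Which strains should she use, and how should she make them?

Ordinary diploids distinguish arrest from replication when gated for small cells expressing both map3 and mam1 promoter reporters. Her ranking rests on partial defects, however, so she should build new strains. She should put each truncation into P and M parents that both carry the nonswitching H1Δ17 mutation, each linked to a different antibiotic marker. She then mates them on malt extract medium, streaks the next day onto yeast extract medium with both antibiotics, and picks double-resistant clones. Otherwise wild-type diploids made like this activate both mating types more uniformly, do not mate, and sporulate within 24 hours. The selection may provide part of the benefit, so she needs to keep both features.

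Question 3. How should she measure and choose?

She should inoculate fresh cells at OD600 0.025 in 20 ml of minimal sporulation liquid with nitrogen but no amino acids, and grow them overnight to 0.3–0.5. After three washes in nitrogen-free medium, she resuspends them in 25 ml at 0.5. She samples over time, because synchrony is not assured, and analyses all nonclumped cells. Starved mei3Δ and mei4Δ diploids locate 2C and 4C, respectively, and microscopy confirms meiosis. She should take forward the shortest truncation that matches a full-length control, built the same way, across independent clones.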